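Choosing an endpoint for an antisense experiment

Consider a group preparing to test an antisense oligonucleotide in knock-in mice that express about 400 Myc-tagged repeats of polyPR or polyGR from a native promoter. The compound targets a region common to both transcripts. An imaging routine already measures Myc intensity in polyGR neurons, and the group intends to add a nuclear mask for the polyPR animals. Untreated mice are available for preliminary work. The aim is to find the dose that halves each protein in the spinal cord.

The usual approach is to measure the fall in staining after treatment, but untreated polyPR mice may have no staining to lose. Long polyPR expressed at endogenous levels can give only background in sections, although polyGR with the same tag is obvious. Switching to an anti-PR antibody can fail too, as both stains require enough reachable epitope in fixed tissue. A nuclear mask, borrowed from experience with short, overexpressed repeats, would then yield a dose curve made of noise.

Base the endpoint on denatured lysate, and validate it before dosing.

1. Reserve unfixed cord from every animal for RNA and protein.

2. Quantify the knock-in transcript by RT-qPCR between a shared upstream exon junction and the tag, leaving out the repeat. Express it as 2^(−ΔΔCt), relative to a housekeeping gene and untreated mice of one line.

3. Disrupt tissue in RIPA plus 2% SDS, sonicate, and collect the supernatant after 20 minutes at 13,000g at room temperature.

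4. Apply a sensitive sandwich immunoassay for each repeat, with wild-type cord as the blank and the other line as a specificity control. Use a dilution series to confirm a proportional response. Within that range, the fraction remaining is (treated − wild type)/(vehicle − wild type). Comparing absolute PR and GR amounts requires calibration.

5. Test Myc and PR staining in untreated animals, alongside polyGR tissue and, where possible, tissue bearing PR aggregates. Retain imaging only where it clearly separates knock-in from wild type.

The last step matters because the staining failure is thinly documented and unexplained, with no proven fix. If only the lysate is positive, select the dose from it, show the negative sections, and leave localization unassigned. Motor neuron counts remain worthwhile, since unstainable polyPR can still accompany degeneration. If untreated lysate is negative, resolve assay sensitivity and repeat integrity before starting treatment.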